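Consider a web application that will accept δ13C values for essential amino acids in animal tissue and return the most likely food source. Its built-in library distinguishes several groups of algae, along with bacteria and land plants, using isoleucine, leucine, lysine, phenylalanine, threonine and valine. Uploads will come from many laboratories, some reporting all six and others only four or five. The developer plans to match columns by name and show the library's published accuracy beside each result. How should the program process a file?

The program must establish which sources can be distinguished with the amino acids in each upload. The published accuracy describes the full panel, and a classifier goes on returning labels after a separation has been lost.

A minimum column count is no safeguard. In one library of cultured phytoplankton, all four groups separate without lysine, whereas diatoms and prasinophytes overlap without isoleucine. Isoleucine may carry a difference between those groups that the other five lack, or the particular strains cultured may happen to be alike in those five. Other libraries and omissions could behave differently, so each panel needs its own test.

1. Identify the amino acids with usable values in both the upload and the library. If these vary among animals, handle each panel separately.

2. Ask the user which sources must be told apart and how much confusion between them is tolerable.

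3. Centre the full library. For every sample, centred value = amino acid δ13C − that sample's mean δ13C across the panel.

4. Return to the raw library values, keep only the shared amino acids, and centre again using their mean. Centre the animals over exactly the same set.

5. Fit a linear discriminant model to each version of the library. Centred values sum to zero, so one redundant column can be omitted after centring if the solver requires it.

6. Cross-validate both models by predicting each reference sample from a fit that excludes it.

7. For every required pair, compare how often each source is mistaken for the other under the two panels. This is the deciding step, because high overall accuracy can conceal one badly confused pair.

When the required pairs stay distinct, the program should return assignments with the reduced model's error rates. When they overlap, it should withhold those assignments, request the missing amino acids, and offer a comparison of individual centred amino acids between the user's animal groups with no food sources attached.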